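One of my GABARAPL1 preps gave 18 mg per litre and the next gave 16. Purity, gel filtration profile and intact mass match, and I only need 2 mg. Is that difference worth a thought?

No, that is ordinary variation between preps. A difference of about 11% can easily come from cell density at harvest, lysis efficiency or where you cut the fractions. Matching purity, gel filtration profile and intact mass are good evidence that you made the same protein both times, and a litre of either gives you at least eight times what you need.

Use whichever is more convenient, ideally keeping to one batch within a set of experiments. Snap-freeze the rest in single-use aliquots and store them at −80 °C. If you ever need to make more, 250 mL of culture should give you about 4 mg.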